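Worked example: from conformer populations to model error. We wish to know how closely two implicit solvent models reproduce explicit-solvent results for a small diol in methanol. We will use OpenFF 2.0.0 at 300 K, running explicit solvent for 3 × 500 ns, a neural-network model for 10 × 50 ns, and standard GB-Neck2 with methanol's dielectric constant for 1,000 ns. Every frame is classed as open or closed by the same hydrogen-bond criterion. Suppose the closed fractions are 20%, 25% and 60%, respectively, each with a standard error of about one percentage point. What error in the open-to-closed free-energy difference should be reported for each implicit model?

GB-Neck2 was parameterized for water, and changing its dielectric constant does not retune it for methanol. That would matter for a claim about all continuum models, but we are measuring this model's error as used, so the comparison stands.

Using ΔG = −RT ln[p/(1 − p)], where p is the closed fraction and RT = 2.494 kJ/mol, we obtain +3.46 kJ/mol for explicit solvent, +2.74 for the neural network and −1.01 for GB-Neck2. Their standard errors, RT × 0.01/[p(1 − p)], are 0.16, 0.13 and 0.10 kJ/mol.

Subtracting the reference and combining uncertainties in quadrature gives errors of **−0.7 ± 0.2 kJ/mol for the neural network** and **−4.5 ± 0.2 kJ/mol for GB-Neck2**. Both overstabilize the closed conformer.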